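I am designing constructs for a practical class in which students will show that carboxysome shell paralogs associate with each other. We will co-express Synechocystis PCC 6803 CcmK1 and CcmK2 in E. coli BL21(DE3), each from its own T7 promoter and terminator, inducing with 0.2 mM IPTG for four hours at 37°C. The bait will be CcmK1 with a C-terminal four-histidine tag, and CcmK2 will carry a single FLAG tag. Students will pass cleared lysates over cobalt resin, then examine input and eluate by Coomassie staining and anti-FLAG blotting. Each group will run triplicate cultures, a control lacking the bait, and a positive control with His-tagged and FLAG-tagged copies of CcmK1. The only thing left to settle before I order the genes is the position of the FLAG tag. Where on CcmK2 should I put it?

CcmK1 and CcmK2 are nearly identical across the shell domain and differ mainly at the C terminus, where CcmK1 has a longer tail. That end is flexible and projects from the face of the hexamer, whereas the folded domain begins almost immediately after the starting methionine. A C-terminal FLAG therefore has more room, and it leaves the start of the coding sequence, which strongly influences translation, alone. The tails may contribute to contacts between hexamers, but I expect your pull-down mainly to detect mixed hexamers, which are held together by the cores.

The tag does have a consequence for the gel. CcmK2 is about eight residues shorter than CcmK1, and FLAG adds eight, so your prey will end up within a few hundred daltons of the tagged bait. The acidic tag may shift its migration, but students could well see one Coomassie band at around 12 kDa even when both proteins are present. Moving FLAG to the other end would not change the mass. Fortunately, the blot distinguishes them regardless, and denaturation means the epitope cannot be hidden inside the assembly.

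FLAG signal in the eluate could also come from CcmK2 sticking to cobalt or lodging in the resin as larger assemblies, but your control without bait should reveal that. Conversely, four histidines might seem too few for reliable capture, yet a hexamer presents several tags together, and your CcmK1 positive control tests both capture and mixing between separately expressed subunits. The cleared input will show whether missing prey was simply insoluble or poorly expressed. None of these calls for a change in the design.

Put FLAG at the C terminus of CcmK2, after a short Gly-Ser linker, and use the same arrangement on the FLAG-tagged CcmK1 control. I am fairly confident this will preserve the association. Use an antibody that recognises C-terminal FLAG, such as M2, since M1 needs the tag at a free N terminus. In the handout, tell students that the two proteins may run together, so the evidence for association is a FLAG band in the eluate that depends on the bait.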